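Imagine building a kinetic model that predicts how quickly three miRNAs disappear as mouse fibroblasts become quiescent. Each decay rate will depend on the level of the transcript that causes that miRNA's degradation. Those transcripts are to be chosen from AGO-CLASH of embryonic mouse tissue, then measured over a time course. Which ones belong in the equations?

Include only transcripts validated by knockdown and site deletion, whatever their counts. A chimera arises through binding, ligation and sequencing, so it establishes contact. Degradation usually also requires extensive 3′ pairing. That gap might explain why embryonic counts poorly predict fibroblast triggers among conserved, well-paired sites, and it motivates ranking by 3′ energy without proving that better. Since laboratories' findings conflict, check both rankings against known triggers in your data. By default, enrich for your three miRNAs and test the conserved, seed-matched sites with the most negative 3′ energies, including rare ones.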